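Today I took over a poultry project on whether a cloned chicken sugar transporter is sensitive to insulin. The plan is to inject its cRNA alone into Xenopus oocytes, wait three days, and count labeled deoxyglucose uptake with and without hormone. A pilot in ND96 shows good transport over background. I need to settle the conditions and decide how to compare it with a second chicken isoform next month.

I am borrowing the frog's insulin receptor, so ND96's 2 mM K⁺ could mask a severalfold effect or flip my isoform ranking. I will swap its KCl for equimolar NaCl during treatment and uptake, provided transport survives without K⁺. Since the benefit is unproven for these carriers, I will run ND96 too, with untreated and water-injected oocytes in each buffer. Baselines may shift unequally, so I need stimulated minus basal uptake as well as their ratio, both after background subtraction. Neither will tell me the effect's size in a chicken.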